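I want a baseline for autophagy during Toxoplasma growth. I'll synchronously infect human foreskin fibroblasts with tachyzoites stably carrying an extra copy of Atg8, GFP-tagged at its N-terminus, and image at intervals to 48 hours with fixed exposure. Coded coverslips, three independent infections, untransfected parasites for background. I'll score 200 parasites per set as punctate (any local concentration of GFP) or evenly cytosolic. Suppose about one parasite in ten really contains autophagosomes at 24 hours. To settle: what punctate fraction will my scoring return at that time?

The score will equal the autophagosome frequency only if autophagosomes are the only places where GFP-Atg8 concentrates. In Toxoplasma they are not. Lipidated Atg8 also associates with the outer membrane of the apicoplast, where it is needed for the organelle to be inherited properly at division. Every normal tachyzoite has an apicoplast, and the signal appears as a spot or short elongated patch just apical to the nucleus, especially as the organelle elongates and divides.

Could such non-autophagic patches be common enough to matter? Against a true rate of 10%, patches in just one in nine of the remaining parasites would double the count. At 24 hours the parasites are well fed and dividing roughly every six to eight hours, so a large share should show apicoplast labelling. My rule accepts any local concentration, however faint, so all of those will count. Aggregates from the extra copy could add more, while a bright cytosolic pool could hide some weak spots.

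The controls will not remove this error. Untransfected parasites reveal autofluorescence, but this is real GFP signal. Coding, fixed exposure and three infections will simply make the overcount reproducible.

I should therefore co-stain an apicoplast marker such as Cpn60 or ATrx1 and count only distinct puncta away from that organelle, using a preset intensity threshold above the cytosol. A non-lipidatable version lacking the terminal glycine, expressed at a similar level, would show how much is aggregation. Starved parasites would provide a positive control. Sampling should cover many vacuoles, because parasites within one divide together.

As written, my scoring will return a punctate fraction well above one in ten, plausibly a majority, with the exact figure depending on expression level and cell cycle stage. Much of it will reflect apicoplast labelling, so it cannot serve as an autophagy baseline.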